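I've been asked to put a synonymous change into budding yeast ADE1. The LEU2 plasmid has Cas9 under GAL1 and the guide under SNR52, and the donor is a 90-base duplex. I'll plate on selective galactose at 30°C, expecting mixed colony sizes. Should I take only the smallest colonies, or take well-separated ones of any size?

I'll be choosing among cells grown under a burden, which can reward those that escape it. Yeast living on two overlapping halves of an essential gene can be overtaken by faster cells with the whole gene, probably rebuilt through the shared sequence.

That escape route needs a repeat. Editing plasmids with two GAL1 promoters have one, and recombination there probably removes editing machinery, giving large, poorly edited colonies. With those I'd pick small.

My guide runs from SNR52, though, so the lone GAL1 promoter has no partner. Single-GAL1 plasmids give mixed sizes too, with no known link to editing. I'll take eight to twelve well-separated colonies regardless of size, amplify from outside the donor arms, and sequence as usual.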